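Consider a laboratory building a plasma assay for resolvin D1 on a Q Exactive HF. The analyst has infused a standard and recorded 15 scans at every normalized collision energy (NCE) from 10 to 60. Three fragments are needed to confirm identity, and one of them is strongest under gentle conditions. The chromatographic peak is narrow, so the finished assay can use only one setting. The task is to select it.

First establish which settings carry information. On this instrument, mediator spectra often barely change below about NCE 18. A smooth curve fitted to the whole series can bend to accommodate that flat stretch, displacing the apparent optimum.

Compare replicates at 10, 18 and 20. If only 20 differs beyond scatter, exclude settings below 18. If all three agree, seek the edge higher. If 10 and 18 differ, retain the lower settings where intensities change. This check matters because 18 has not been established for every compound.

Extract ions within 5 ppm and divide by each scan's summed intensity. With E denoting NCE, fit each fragment to

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

The parameters s, δ, μ and σ govern height, shift, position and width. Use bounded least squares from multiple starts, keeping σ and E+δ positive. Retain the fit with the lowest Akaike information criterion and inspect its residuals at both ends.

Finally, multiply the three curves and select the energy that maximizes their product, searching only above the edge.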